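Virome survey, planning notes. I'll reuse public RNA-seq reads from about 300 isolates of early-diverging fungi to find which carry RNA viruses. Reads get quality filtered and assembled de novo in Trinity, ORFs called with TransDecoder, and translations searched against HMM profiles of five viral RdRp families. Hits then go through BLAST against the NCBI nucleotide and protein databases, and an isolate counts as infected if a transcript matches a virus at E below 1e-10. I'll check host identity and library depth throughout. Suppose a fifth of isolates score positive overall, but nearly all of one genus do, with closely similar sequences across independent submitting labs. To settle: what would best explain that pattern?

A fifth of 300 is about 60 positives. If the genus contributes, say, 20 isolates, about four should score, so nearly 20 suggests a shared source. The search, however, recognises viral ancestry rather than replication. An RdRp gene integrated into an ancestral chromosome and still transcribed would pass both the HMM and BLAST steps, with host identity and depth looking normal.

Little expression is needed. Roughly, ten reads per million in a library of 20 million 100-base reads cover a 2 kb transcript tenfold, enough to assemble. A few hundred conserved residues can clear 1e-10 easily, so tightening the threshold would not help.

Evolutionary rates help separate the candidates. RNA viruses change at very roughly 1e-5 to 1e-3 substitutions per site per year, against 1e-9 to 1e-8 for nuclear genes. Over 100,000 years, viral synonymous sites would approach saturation, while an insertion would change by about 0.1% or less. A vertically inherited virus could explain high prevalence, and persistent viruses may evolve more slowly, but close similarity across species fits an insertion better.

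Shared material is the other alternative. Reagent contamination should follow laboratories or kits rather than a genus, making it unlikely. Several labs could have sequenced one infected culture collection strain, but strain identifiers and host SNPs would reveal that.

Provided the isolates are distinct, the best explanation is an inherited, transcribed endogenous viral element, and these isolates should not yet count as infected. The deciding check is to search their genome assemblies and raw DNA reads, or run PCR without reverse transcription. Coverage matching host genes and reads spanning host junctions would establish integration, with introns or broken ORFs as support. Absence from DNA, together with a complete viral genome and reads from both strands, would favour real infection. Overall prevalence should then be recalculated without the integrated hits.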